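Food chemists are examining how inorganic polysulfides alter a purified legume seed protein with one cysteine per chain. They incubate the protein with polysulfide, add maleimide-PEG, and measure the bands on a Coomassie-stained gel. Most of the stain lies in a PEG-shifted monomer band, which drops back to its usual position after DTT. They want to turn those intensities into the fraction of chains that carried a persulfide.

Begin with the ways a chain can reach that band. After treatment, let p be the fraction of chains that are monomers with a persulfide or longer sulfur chain, and let b be the fraction in sulfur-bridged dimers.

An ordinary thiol takes up PEG permanently. A persulfide takes it up on its outer sulfur, so DTT can remove it. A disulfide dimer takes up none. A sulfur-bridged dimer, however, can break during labeling and yield monomer with removable PEG. If c is the share of bridged chains converted this way, and labeling is otherwise complete, the reversible fraction is approximately

R = p + cb.

One measurement cannot separate these terms. An R near 1 could mean that every chain was a free persulfide or that every chain was in a dimer. Better labeling does not resolve this, and neither does a disulfide control, whose dimer is not cleaved. The dimers must be counted before the label reaches them, which leads to this procedure.

1. Incubate 20 µM protein at pH 8 with 0.5 mM polysulfide for 15 minutes at 30 °C. Prepare references with 1 mM DTT and with 5 mM CuCl₂, plus a cysteine-free version if available.
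2. Keep one third of each sample unlabeled. Give the rest 1–5 mM maleimide-PEG, then reduce half of that with excess DTT.
3. Separate all portions side by side by non-reducing SDS-PAGE without boiling.
4. Calculate F = dimer/(dimer + monomer) in the unlabeled lane. Stain roughly tracks protein mass, so F estimates the fraction of crosslinked chains, and p cannot exceed about 1 − F.
5. Compare lanes. Dimer converted by labeling suggests a sulfur bridge, while dimer that yields only to DTT fits a disulfide. If F is near zero, R approximates p.
6. Check intact masses with and without iodoacetamide, including the dimer range. A trapped persulfide adds 32 + 57 = 89 Da.

The evidence for cleavage is qualitative and comes from an unrelated protein, so no value of c can be borrowed. Without F, report only a reversible adduct that could reflect either species.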